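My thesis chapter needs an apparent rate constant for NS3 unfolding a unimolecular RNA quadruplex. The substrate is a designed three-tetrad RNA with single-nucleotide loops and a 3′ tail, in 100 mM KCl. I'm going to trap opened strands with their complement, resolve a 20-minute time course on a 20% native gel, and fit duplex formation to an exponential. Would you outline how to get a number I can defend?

That fit would assign a rate to the wrong species. With NS3 and this kind of RNA, duplex rises as a slower, multistrand quadruplex band shrinks, while the unimolecular band shows no measurable loss. Subtracting trap-only duplex won't correct that.

Normalize every band to its complete lane, starting at zero minutes, for both NS3 and trap-only reactions. Fit the unimolecular fraction only if its decay exceeds the control's. If it stays flat, as you should expect, omit the rate constant and put "no detectable net intramolecular unfolding" in the chapter.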